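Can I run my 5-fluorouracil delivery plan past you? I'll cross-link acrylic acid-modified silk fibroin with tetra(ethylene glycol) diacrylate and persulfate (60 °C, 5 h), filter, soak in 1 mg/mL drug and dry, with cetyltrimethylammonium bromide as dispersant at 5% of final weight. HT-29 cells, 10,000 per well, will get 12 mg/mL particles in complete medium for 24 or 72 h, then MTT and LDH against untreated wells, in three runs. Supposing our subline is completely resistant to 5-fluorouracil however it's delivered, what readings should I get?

The ingredient I'd look at hardest is the dispersant. At 5% of 12 mg/mL, your wells receive 0.6 mg/mL cetyltrimethylammonium bromide, about 1.6 mM. This cationic detergent disrupts membranes and kills cultured cells at roughly micromolar to tens of micromolar levels. Serum and the particles' carboxylates will bind much of it, but even 1% remaining free is 16 µM, and you have no later wash. Residual acrylate, persulfate or a layer of settled particles could add stress, though probably much less.

The detergent can also distort LDH readings by inactivating the released enzyme, while particles can adsorb it or scatter light. A low LDH signal therefore wouldn't prove survival.

Even with complete 5-fluorouracil resistance, expect MTT near background at both 24 and 72 hours, with extensive lysis. LDH should be high if the enzyme survives, but may read misleadingly low. Against untreated wells alone, this would look like overcoming resistance. Run drug-free particles with identical dispersant, dispersant alone, free drug and cell-free particle blanks, and spike a cell lysate with the formulation to check LDH recovery. Then remove or replace the detergent and choose a dose at which empty particles are harmless.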